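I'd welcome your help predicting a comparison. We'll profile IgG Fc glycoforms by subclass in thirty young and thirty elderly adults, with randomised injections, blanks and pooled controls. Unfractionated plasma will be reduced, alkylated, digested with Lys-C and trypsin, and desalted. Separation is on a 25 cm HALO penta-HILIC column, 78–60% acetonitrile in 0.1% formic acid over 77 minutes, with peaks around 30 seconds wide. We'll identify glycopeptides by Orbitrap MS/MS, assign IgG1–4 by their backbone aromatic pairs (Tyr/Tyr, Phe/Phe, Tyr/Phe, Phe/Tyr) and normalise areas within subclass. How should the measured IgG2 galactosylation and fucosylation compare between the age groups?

The obvious expectation is lower IgG2 galactosylation in the elderly, with little change in fucosylation. Fc galactosylation declines through adult life, while IgG2 core fucosylation stays close to its ceiling.

What could undo that is the subclass assignment. The Phe/Phe peptide, EEQFNSTFR, belongs to IgG2, but it also comes from IgG3 allotypes that are common, especially in people of European ancestry. Neither chromatography nor MS/MS can distinguish identical glycopeptides, so in many donors your IgG2 signal will include IgG3.

To change the comparison, that contribution would need to be large or to shift strongly in the opposite direction with age. Plasma contains roughly 3 to 4 g/L of IgG2 and roughly 0.5 g/L of IgG3, so IgG3 would typically supply only about 10 to 15% of the shared signal. It is also highly fucosylated and also loses galactose with age. It could nudge the absolute percentages, and merits an IgG2/3 label in your tables, but it won't erase or reverse the difference.

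The expectation therefore holds. The elderly group should show more G0F, less G2F and lower overall galactosylation, by very roughly 5 to 15 percentage points depending on the ages and sexes sampled, which thirty per group should readily detect. Fucosylation should be roughly 95% or higher in both groups, with little or no difference.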